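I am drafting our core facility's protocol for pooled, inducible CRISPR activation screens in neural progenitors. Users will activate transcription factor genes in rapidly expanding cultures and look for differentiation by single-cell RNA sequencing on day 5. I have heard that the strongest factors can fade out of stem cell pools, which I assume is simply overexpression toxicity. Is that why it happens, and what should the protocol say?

In mouse embryonic stem cells in serum and LIF, potent factors often act within a day, reduce net growth and increase death, so late harvests miss some. Differentiation itself is the more probable cause, although toxicity remains a candidate.

CRISPR activation in progenitors could run at another pace. Have users test two or three strong activation lines and one weak line, induced and uninduced, for live counts and progenitor and lineage markers at 24 and 72 hours. If markers change by 24 hours and strong lines trail by 72, specify a main harvest on day 1, plus a later one for slower responses. Otherwise, retain day 5.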